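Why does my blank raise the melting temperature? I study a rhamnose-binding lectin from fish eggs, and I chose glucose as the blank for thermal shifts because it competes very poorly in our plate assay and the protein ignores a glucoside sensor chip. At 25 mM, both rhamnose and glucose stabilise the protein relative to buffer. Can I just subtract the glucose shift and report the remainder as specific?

Hold off, because glucose may really be binding. Your chip misses pockets that bury the anomeric hydroxyl, since the linker is attached there. Your plate assay misses sites that do not hold its reporter. One separate pocket can meet both conditions and bind glucose as strongly as the main site binds rhamnose. Subtraction would then be expected to remove real stabilisation.

The shift alone does not prove this, so test the free sugars by isothermal titration calorimetry. Inject twenty 2 µL portions of 20–50 mM rhamnose, glucose or another candidate blank into roughly 50 µM lectin in identical buffer. Correct for dilution heat and fit Kd, trying several fixed stoichiometries if binding is weak. If glucose still binds with rhamnose saturating cell and syringe, that supports an independent site.

A usable blank has low occupancy, here 25/(Kd + 25) with Kd in mM. Verify any heatless titration at another temperature.

Lacking the instrument, melt the protein across concentration series of several unrelated sugars, against plain buffer. Distrust any blank that stabilises more than the others.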